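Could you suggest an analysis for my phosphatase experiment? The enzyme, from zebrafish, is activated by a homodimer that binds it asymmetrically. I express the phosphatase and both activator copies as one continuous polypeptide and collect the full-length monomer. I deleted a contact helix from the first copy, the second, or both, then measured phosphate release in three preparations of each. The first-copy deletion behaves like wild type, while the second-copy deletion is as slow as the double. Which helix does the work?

Your data point to the second copy's helix, and you can compare the rates directly.

Normal activity after a deletion can mislead when one subunit is a separate chain. Weakening a partner contact can let that chain leave and form wild-type homodimers, which may cover for the defect. Both of your copies belong to the same full-length monomer as the enzyme, so there is no separate subunit to escape.

Fit initial rates over the linear part of each progress curve and divide by enzyme concentration. For each single deletion, calculate the share of helix-dependent activity remaining as (single − double)/(wild type − double). Do this for each set of preparations, and report the three values with their mean and spread.

A value near one for the first-copy deletion means that helix is dispensable for activation in this assay. A value near zero for the second-copy deletion means its helix is required. Together they show that the second copy's helix supplies the helix-dependent stimulation in your construct, and you can write it up that way.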